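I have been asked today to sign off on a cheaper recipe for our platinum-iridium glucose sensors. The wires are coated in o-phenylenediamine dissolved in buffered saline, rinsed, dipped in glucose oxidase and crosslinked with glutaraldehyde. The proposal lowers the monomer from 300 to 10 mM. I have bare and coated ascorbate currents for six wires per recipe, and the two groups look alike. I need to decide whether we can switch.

A hasty rejection would blame the weaker bath for an enzyme shortage that it has no obvious way to cause here. That worry belongs to films grown with glucose oxidase in the monomer solution. Under those conditions, dilution can sharply reduce the active enzyme entrapped while leaving the barrier intact. Even there the findings vary between labs, and I would have to check against concentrated controls.

Our enzyme goes on after the film has been grown and rinsed. The dip and crosslinking set its loading, and neither is changing. The polymer's job is to exclude interferents and pass peroxide, and a few millimolar monomer is generally enough for that.

So I will treat this as an ordinary barrier comparison. I will divide coated by bare current at 1 mM ascorbate for each wire, looking for roughly 0.1–0.3%. If the 10 mM group meets that, I will approve the switch. The finished sensors will get their usual glucose calibration and interference check, and I see no need for an enzyme-loading investigation.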